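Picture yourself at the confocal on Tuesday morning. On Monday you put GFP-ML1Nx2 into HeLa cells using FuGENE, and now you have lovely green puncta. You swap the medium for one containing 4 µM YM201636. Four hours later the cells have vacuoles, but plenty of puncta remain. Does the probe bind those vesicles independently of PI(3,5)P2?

It might, as its specificity is disputed, but check delivery first. One swap leaves transfection reagent behind, and YM201636 can precipitate with it. Your vacuoles cannot exclude that, because mild ones appear at 100 nM, a fortieth of your intended dose. Repeat the experiment, washing all dishes at least three times with warm complete medium before adding freshly diluted drug. This advice comes from bench experience, so check for yourself. Crystals, or weaker vacuolation in mock-transfected than untransfected cells, mean you should wash more before interpreting those puncta.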